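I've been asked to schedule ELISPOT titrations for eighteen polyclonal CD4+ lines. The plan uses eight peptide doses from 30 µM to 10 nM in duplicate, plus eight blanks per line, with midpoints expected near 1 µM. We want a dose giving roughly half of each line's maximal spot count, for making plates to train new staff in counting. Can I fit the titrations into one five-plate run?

Each curve will merge many clones, and a combined figure can conceal a small group behaving differently. In neurons, kinase activation at the membrane can barely show in whole-cell extracts, probably because the remaining kinase dilutes it. Here, a few highly sensitive clones could respond below my lowest dose while hardly shifting the midpoint.

That would mislead me if I were using midpoints to judge which lines contain high-avidity cells. But the training plates just need half the total spots, whichever clones make them. Any sensitive cells are already counted in that total.

I'll keep the series and read off each half-maximal dose. Eighteen lines at 24 wells need 432 wells, so I'll book the five plates.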